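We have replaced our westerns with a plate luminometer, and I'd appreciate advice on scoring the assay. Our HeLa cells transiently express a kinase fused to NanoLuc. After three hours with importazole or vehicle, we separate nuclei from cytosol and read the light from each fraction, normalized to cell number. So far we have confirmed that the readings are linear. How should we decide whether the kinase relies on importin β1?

Run a nucleus-excluded NanoLuc fusion alongside it, matching the promoter and treatments. Even a three-hour importazole exposure can leave cells with less plasmid-encoded protein, so cytosolic light can drop during a genuine block.

Divide drug by vehicle readings for each fraction. Score the kinase as dependent only when, across at least three experiments, its nuclear fraction retains proportionally less signal than both its own cytosol and the control's. The control's nuclear background should not fall similarly.

Also read unfractionated lysates of each fusion under both treatments. Reports of the decline conflict, and the control might not mirror your kinase.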